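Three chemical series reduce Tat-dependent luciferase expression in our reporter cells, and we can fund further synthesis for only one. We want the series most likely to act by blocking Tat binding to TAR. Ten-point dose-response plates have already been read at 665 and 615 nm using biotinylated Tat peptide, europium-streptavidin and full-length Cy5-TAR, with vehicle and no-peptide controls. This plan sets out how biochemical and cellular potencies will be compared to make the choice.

The comparison depends on whether the plate signal reports specific, displaceable binding, so we will establish that before fitting any curves. Streptavidin detection and full-length TAR can each give strong signal that does not require the binding bulge. A true blocker could then look inactive, and we would wrongly attribute its cellular effect to another target.

1. We will challenge the existing format, using the 665/615 nm emission ratio as the response. Labeled RNA lacking the bulge and tagged peptide with substituted arginines must each move the ratio toward the no-peptide level. Unlabeled wild-type partners must compete, and unlabeled mutants must not.
2. If the format passes, we will retain the existing curves. This is possible because the problem has not been mapped across buffers and linkers. If it fails, we will set them aside, since rescaling cannot recover inhibition that the assay did not detect.
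3. The replacement will use N-terminally FLAG-tagged peptide, europium anti-FLAG and a 31-nucleotide 5′-Cy5 hairpin, and must pass the same challenges. We will accept lower brightness. Relocating biotin to the RNA is not a dependable repair.
4. We will cross-titrate the partners from about 50 nM each and separately adjust antibody from 2.5 nM. Compounds will incubate with the partners for 30 minutes, followed by 30 minutes with antibody.
5. New plates must have Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5 for vehicle versus competitor wells. We will normalize to those controls and fit IC50 values.
6. We will check representatives of each series by gel shift, a Tat-independent reporter and a viability assay.

Funding will go to the series that displaces the validated signal, disrupts the complex on gels and selectively lowers Tat-dependent expression at nontoxic concentrations. Only with a validated assay will much greater potency in cells be taken to suggest another target, such as a transcriptional kinase.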